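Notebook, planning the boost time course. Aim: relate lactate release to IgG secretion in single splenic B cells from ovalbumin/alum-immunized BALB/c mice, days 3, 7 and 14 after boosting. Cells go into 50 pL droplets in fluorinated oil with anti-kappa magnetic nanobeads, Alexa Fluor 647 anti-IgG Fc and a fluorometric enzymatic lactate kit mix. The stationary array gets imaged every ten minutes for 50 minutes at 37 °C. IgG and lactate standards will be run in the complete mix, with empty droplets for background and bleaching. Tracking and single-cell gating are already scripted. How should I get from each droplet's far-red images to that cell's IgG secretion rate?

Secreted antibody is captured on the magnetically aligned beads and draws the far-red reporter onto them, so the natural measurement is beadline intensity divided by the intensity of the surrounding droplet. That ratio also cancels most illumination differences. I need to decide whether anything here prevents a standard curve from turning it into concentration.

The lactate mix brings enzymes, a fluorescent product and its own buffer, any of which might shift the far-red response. Standards in complete mix cover what those reagents do alone, but what about their effect with a metabolizing cell present? Nothing in my plan tests that, although the droplets I care about are exactly the ones containing both.

I couldn't predict the outcome from the ingredients. The evidence comes only from experiments with this dye and one lactate kit, in which a sizeable subset of live B cells destroys the far-red signal across the whole droplet, apparently by oxidation. Empty droplets and cells without kit stay essentially stable, and the beadline ratio can mask the loss. Excluding the faders then skews the sample toward low lactate release.

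My first analysis step will therefore be total far-red intensity over time in each occupied droplet. A parallel run of the same cells without lactate mix will set the cutoff for abnormal loss, perhaps near 10%. I'll mark IgG as unmeasurable above it, rather than zero, and report that fraction for days 3, 7 and 14. For steady droplets, I'll convert ratios to concentration, fit the slope before saturation, and multiply by droplet volume and Avogadro's number. If many fade, population secretion figures will come from the kit-free run, and the lactate relationship will describe only the stable subset.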